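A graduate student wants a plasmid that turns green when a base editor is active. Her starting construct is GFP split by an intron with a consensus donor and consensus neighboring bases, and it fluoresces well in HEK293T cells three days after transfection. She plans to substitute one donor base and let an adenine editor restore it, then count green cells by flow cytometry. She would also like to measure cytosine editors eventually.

Build the off state with two hits, arranged so that one edit leaves only a single donor change.

**1. Why is her planned substitution insufficient, and what should replace it?**

With consensus flanks, changing either donor base alone leaves many cells green, possibly almost as many as the parent gives. Her sensor would be on before editing. The flanks probably maintain U1 pairing, and high plasmid numbers make imperfect splicing visible.

She should compare three elements with consensus: the last exon base, the donor dinucleotide, and intron positions three to six. Two donor changes switch the reporter off, as does one donor change with an altered flank. Altering both flanks can silence even a canonical donor. Editing need not restore the canonical pair, so a suitable double donor mutant can serve adenine and cytosine editors, each repairing a different position. Changing both donor bases also supplies her dark control.

**2. What must she check before adding an editor?**

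She should clone several candidate off states and the expected edited product of each. She then transfects them without editor into her own cells, alongside the parent and with a transfection marker. She keeps only pairs whose off state sits at background and whose on state is strong. This matters because the rules rest on one intron, overexpressed in two cell lines.

**3. How should she measure and validate editing?**

Using identical gates, she calculates:

Editing signal = percent positive with editor ÷ percent positive for the cloned on state.

She reports intensity as well, since percent positive can saturate. She confirms that nickase or nuclease alone gives no signal. Finally, she sequences edited reporters, then clones and tests any bystander products, because edits in the adjacent exon can destroy fluorescence. Green cells do not establish normal splicing efficiency or which junction was used, so those claims need RNA measurements.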